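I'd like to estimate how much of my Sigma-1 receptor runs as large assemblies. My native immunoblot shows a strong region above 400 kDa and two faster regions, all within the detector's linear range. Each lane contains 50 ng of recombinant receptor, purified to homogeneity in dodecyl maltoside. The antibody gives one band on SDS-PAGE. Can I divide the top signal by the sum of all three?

Your lanes contain only purified receptor, so go ahead. A top band is suspect in heavily loaded RIPA lysate, where it can be background that appears even in knockout cells. You have no lysate to supply that background, and purified receptor can form real large assemblies.

Subtract the local membrane baseline, integrate all three regions, and calculate top/(top + middle + bottom) for each lane. Report this as the share of immunoreactive signal in large species in this preparation. Migration alone will not establish their subunit number.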